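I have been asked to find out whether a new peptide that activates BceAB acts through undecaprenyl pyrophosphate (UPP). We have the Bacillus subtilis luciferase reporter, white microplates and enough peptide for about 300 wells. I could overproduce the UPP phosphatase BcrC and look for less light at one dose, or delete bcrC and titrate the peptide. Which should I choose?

The first route classifies a compound by whether a signal weakens. If the manipulation also dampens responses at large, almost any compound will pass. Extra BcrC can do this, cutting output by half even for drugs that bind lipid II, in cells that grow and survive normally. Nobody knows why, and labs report mixed results, so I would have to check it here. Otherwise I might assign the peptide the wrong target.

I will take the deletion, since accumulating UPP may reveal dependence more cleanly. Parent, mutant and complemented mutant each get a subinhibitory series, including zero, read per OD at 30 minutes. After comparing plateaus, I will normalize the curves and fit half-maximal doses. Bacitracin will be my positive control and the lipid II binder mersacidin my negative one. I will favor UPP only if the peptide's curve moves to lower doses while mersacidin's does not.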